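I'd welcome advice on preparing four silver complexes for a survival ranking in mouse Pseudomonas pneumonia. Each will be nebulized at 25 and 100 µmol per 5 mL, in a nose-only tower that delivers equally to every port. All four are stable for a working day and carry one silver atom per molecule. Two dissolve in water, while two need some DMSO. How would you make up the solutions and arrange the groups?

Most people would ask first about unequal exposure between mice, but your tower takes care of that.

The harder matter is that only some candidates need an additive, which makes it tempting to give it to all of them for fairness. That works only if the additive shifts every outcome equally. If its influence depends on the drug or the amount, subtracting a control leaves the distortion in place.

For you, the candidates at risk are the soluble pair. In this model, 10% DMSO appears to strip such complexes of most or all of their high-dose benefit, so that more drug gives worse survival. Nobody knows why, and the evidence is limited, but your strongest compound could finish last.

A universal DMSO vehicle therefore won't make the ranking fair. Keep the soluble pair in sterile water at both doses. Dissolve the others in DMSO, then dilute to the lowest common percentage that holds their top doses in solution. Give each vehicle a concurrent infected sham.

Next, add bridging arms in which the soluble pair also go into the DMSO vehicle, at both doses if possible and at 100 µmol if mice are scarce. Subtract the matching sham's survival from each arm, and estimate benefit in DMSO minus benefit in water, with a confidence interval. If the benefits differ, rank compounds only within a vehicle.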